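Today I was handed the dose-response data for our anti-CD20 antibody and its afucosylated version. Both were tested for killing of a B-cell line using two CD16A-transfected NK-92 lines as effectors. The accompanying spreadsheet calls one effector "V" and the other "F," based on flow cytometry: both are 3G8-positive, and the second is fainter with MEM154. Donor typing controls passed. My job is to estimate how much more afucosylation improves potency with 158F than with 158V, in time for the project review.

A staining value comes from both how well an antibody binds each receptor and how many receptors the cell displays. Blood NK cells have so much CD16 that poor MEM154 binding points to F. NK-92 transfectants can have one or two orders of magnitude less, which is probably why V lines can be faint too. So my "F" line might be a second V line, and I could end up presenting a difference between clones as an allele effect. The donor controls never tested detection at such low expression.

I need to work in this order.

1. I'll rename the effectors A and B, noting that both express CD16A and that residue 158 is undetermined.
2. I'll calculate geometric mean fluorescence over isotype for 3G8. This gives me a rough expression comparison, allowing for its slight preference for V.
3. I'll request the verified construct sequences and, better still, have cDNA from both cultures sequenced over residues 48 and 158. I want parental NK-92 included for its endogenous FCGR3A, plus reactions without reverse transcriptase. If either line received both constructs, I'll need deep sequencing for the proportions.
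4. I'll cite MEM154 only if sequenced V and F transfectants, in the same host and medium and at similar 3G8 levels, separate repeatedly. The density account is unproven and rests on one lab's observations, so those controls are my test of the stain.
5. If I really have V and F, I'll calculate each line's gain as the original antibody's EC50 divided by the afucosylated antibody's EC50, then compare gains, noting any expression mismatch. If both are V, these data cannot answer the question.

Could I shortcut this using the killing curves? No, because the variants can kill similarly at saturating antibody, and F's disadvantage at lower doses depends on the target. It would also be circular. Resting the cells overnight without IL-2 won't settle it either, since 3G8 can rise without a useful MEM154 increase. The RNA goes out first.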